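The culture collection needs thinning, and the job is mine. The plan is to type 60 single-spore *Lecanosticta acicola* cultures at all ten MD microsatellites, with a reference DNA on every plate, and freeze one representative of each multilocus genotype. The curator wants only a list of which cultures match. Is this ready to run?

Sizing drift between plates could split identical cultures, but the shared reference DNA covers that.

What catches my eye is that some columns repeat information: MD11 sits inside MD1, and MD6 overlaps MD10. Repeated information misleads when a calculation counts it as independent evidence. In a test of random mating, these pairs would lift r̄d towards apparent clonality, and I'd keep one of each before clone correction.

But the curator's list involves no such calculation. Cultures that match still match when a region is read twice, and cultures that differ still differ. The plan can run as written. I'll score all ten markers, group the identical profiles, and freeze one culture from each group.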